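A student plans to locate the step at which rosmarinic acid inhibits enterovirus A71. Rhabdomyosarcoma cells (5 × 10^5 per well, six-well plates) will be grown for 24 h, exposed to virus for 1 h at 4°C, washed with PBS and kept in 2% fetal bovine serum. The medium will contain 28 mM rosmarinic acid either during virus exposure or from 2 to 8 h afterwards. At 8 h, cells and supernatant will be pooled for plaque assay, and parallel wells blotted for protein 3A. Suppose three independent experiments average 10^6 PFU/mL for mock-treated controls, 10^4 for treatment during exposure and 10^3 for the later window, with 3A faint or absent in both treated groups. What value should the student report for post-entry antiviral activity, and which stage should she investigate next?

Let's convert the dose first: at 360 g/mol, 28 mM is about 10 mg/mL. Time-of-addition experiments suit potent inhibitors that leave cells healthy and dilute to inactivity before titration. Do we have either property?

We are adding a carboxylic acid at a concentration comparable to the medium's bicarbonate, with catechols that oxidise and generate peroxide. A few hundred micromolar might be tolerated, but six hours at 28 mM will probably injure the cells. That alone could remove both 3A and virus yield.

We also harvest the compound with the late-window supernatant. Counting 10^3 PFU/mL means plating at roughly a tenfold dilution, leaving about 2.8 mM during adsorption. Since treatment during exposure appears inhibitory, carryover could suppress plaques, although it cannot explain the faint 3A.

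So we calculate a 3-log, or 99.9%, fall in apparent titre, but she should not report it as post-entry antiviral activity or choose a stage from it. She should check whether 28 mM is a unit error or the stock concentration, then repeat at a dose shown to preserve viability, matching pH and solvent and washing the cells before harvest. If titre and 3A still fall, viral translation, polyprotein processing and RNA replication come next, with attachment tested separately.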